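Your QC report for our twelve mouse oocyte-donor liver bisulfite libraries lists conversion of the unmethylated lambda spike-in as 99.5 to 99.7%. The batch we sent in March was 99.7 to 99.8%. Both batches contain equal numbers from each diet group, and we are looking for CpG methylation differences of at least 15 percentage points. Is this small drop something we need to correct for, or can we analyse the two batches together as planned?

You can analyse the two batches together as planned, with no correction for conversion. Both converted well, and a difference this small is ordinary variation between runs.

Your figures correspond to 0.3 to 0.5% unconverted cytosine in the new batch and 0.2 to 0.3% in March. At worst, that raises apparent methylation by about 0.3 percentage points at a fully unmethylated CpG, and by less at methylated sites. That is fifty times smaller than the differences you are looking for. Because the diet groups are equally represented in both batches, any shared shift also affects them equally.

For the analysis, I would do the following:

1. Process both batches with the same pipeline and coverage filter. About 10 reads per CpG in most samples of each group is a common starting point.
2. Include batch alongside diet in the model, for example in the multifactor analysis in DSS, with each mouse as a replicate. This absorbs other differences between preparations at very little cost.
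3. Look at a PCA of well-covered CpGs and the M-bias plots for each batch. Some separation by batch is manageable with your balanced design, and biased read ends can be trimmed.
4. Apply your 15 point threshold together with false discovery rate control, and check that the main hits go in the same direction in both batches.

If you would like confirmation from the mouse DNA itself, check non-CpG methylation, which should be very low in liver, typically around 1% or less. Otherwise, simply report the conversion range for each batch in your methods.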